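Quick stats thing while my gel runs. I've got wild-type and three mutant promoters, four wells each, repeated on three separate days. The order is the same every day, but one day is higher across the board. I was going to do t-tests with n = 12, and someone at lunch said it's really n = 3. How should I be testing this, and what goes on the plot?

Your lunch companion is right: n = 3. The four wells are technical replicates, and counting them separately overstates your precision.

Subtract blanks, normalise to OD if appropriate, and average the wells to get one value per promoter per day. Take log2 of those 12 values, since day effects usually multiply the signal. Run an ANOVA with promoter and day as factors, without an interaction, then Dunnett's test comparing each mutant with wild-type. Including day accounts for your high day, so keep those data. In Prism, choose repeated measures one-way ANOVA with each day as a row, assuming sphericity. Use Tukey's test instead if you also want to compare mutants with each other.

Plot the three daily means for each promoter on a log axis, coloured by day, with thin lines joining each day's points and a marker at the geometric mean. Roughly parallel lines will show your consistent ranking nicely. The legend should say "n = 3 independent experiments, each the mean of four wells."

Report fold changes with 95% confidence intervals by back-transforming the differences. Avoid setting wild-type to 1 and then running unpaired t-tests, because it would have no variance. Next time, more days with fresh colonies will buy you more power than more wells.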